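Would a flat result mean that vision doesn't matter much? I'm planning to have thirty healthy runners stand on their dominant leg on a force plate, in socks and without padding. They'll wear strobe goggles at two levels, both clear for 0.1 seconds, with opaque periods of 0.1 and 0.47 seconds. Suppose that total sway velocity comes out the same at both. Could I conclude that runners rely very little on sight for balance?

**Best answer:** Your inference needs the two conditions to be a small and a large amount of the same disturbance. Where turning up one ingredient turns down another, equal outcomes can hide a strong sensitivity, because the conditions may just be two different ways of being difficult.

In your case, time without sight goes from 50% to 82.5%, while the interruptions fall from five a second to 1.75. Slower flicker might offset the extra darkness, or people might switch to other senses when sight gets bad enough. Those are only suggestions, but you risk declaring vision unimportant when both levels disturb it substantially.

Goggle levels don't form a dose series, and a flat result is what you should expect from healthy adults on a firm surface. Their sway reaches a plateau by about 50% occlusion, at nearly one and a half times baseline. With chronic ankle instability, the supposedly easier level may actually be worse, although the evidence is slim.

Add eyes-open and eyes-closed trials, and counterbalance all four conditions. Express each as a percentage change from eyes open, keeping the strobe settings as separate categories labelled with occlusion and frequency. Judge reliance on sight from those changes.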